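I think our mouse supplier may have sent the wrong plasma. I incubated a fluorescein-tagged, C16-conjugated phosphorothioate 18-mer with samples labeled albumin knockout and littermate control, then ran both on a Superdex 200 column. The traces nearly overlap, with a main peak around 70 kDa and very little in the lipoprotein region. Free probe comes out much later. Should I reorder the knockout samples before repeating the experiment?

Check for albumin by immunoblot before reordering, because true knockout plasma could give exactly this trace. Phosphorothioates bind proteins independently of their lipid tails, and one strong binder, histidine-rich glycoprotein (HRG), is near albumin in size. Many other plasma proteins also roughly double in knockouts.

Measure Kd for albumin, HRG, transferrin, HDL and LDL, using your 18-mer with and without its tail. Divide each carrier's molar binding-site concentration by its Kd to get w, and estimate its trace-level share as w/(1 + Σw). For the knockout, omit albumin, use that plasma's measured concentrations, and add up the shares by elution window. HRG can outweigh the lipoproteins combined severalfold, which would leave your peak where it is.

Next, run the unconjugated 18-mer and titrate both plasmas to compare overall affinity. HRG is only a plausible candidate on limited evidence, so deplete it from the knockout sample and see whether the peak shrinks, then returns on add-back. Test albumin the same way in the control, since position alone cannot identify that carrier either.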